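Dark Purkinje cells are easily mistaken for uninfected ones when a dilute driver vector is used to switch on a fluorescent partner. At a dilution suited to hippocampal neurons, these cerebellar cells can be infected yet have too little driver to light up.

In Chlamydia, withdrawing tryptophan induces starvation genes but may not cause the loss of transcript beyond tryptophan codons, which probably requires a deeper shortage. In both cases, an input adequate for one response conceals another.

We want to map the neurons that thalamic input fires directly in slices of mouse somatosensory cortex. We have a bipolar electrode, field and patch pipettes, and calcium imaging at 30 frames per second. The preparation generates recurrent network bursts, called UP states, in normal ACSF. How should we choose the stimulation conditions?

Two responses again share one input, and the easier could end up dictating its strength. Keeping below burst threshold might leave true targets dark, like underdosed Purkinje cells. Yet extra current alone would count cells fired by the network.

In auditory slices, on sparse evidence, UP states often precede short-latency spiking as current rises, so weak stimulation loses direct targets. Check that order here by patching across a range of currents. Unless dependable, pulse-locked spikes come well before bursts, choose a current that reliably evokes UP states in normal ACSF but none in high-divalent ACSF (4 mM CaCl₂, 4.2 mM MgCl₂, no phosphate or sulfate). Map in the latter once you have confirmed that the early field potential is preserved.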